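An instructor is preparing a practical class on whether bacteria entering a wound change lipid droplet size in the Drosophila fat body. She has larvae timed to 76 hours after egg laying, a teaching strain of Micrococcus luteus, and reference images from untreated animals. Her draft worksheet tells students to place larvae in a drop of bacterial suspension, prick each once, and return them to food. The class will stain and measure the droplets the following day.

A quick reading of these images could blame bacteria for changes caused by physical damage to the fat body.

**Question 1. Where would that damage come from?**

Larvae hold their contents under pressure. When they are pricked in a watery liquid, including a bacterial suspension, fat body and gut frequently spill through the wound. Fewer usable animals remain, and survivors may carry injured tissue. Finer needles and more practice are not dependable cures, so the worksheet should change the liquid in which the wound is made.

**Question 2. What should the students do?**

They should apply the bacteria first and then wound under mineral oil, which keeps the organs inside while still allowing infection.

1. Stack about eight pieces of parafilm and add a 50 µL pool of oil for each group.
2. Rinse the larvae, and briefly dip those to be infected in concentrated bacteria.
3. Move them into oil. Put the sterile injury and unwounded groups directly into their own clean pools.
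4. Using a tungsten point about 1 µm across, prick the flank of abdominal segment 7 or 8 in both injury groups.
5. Hold all three groups in their oil on ice for ten minutes.
6. Throw out larvae showing extruded tissue, and place the remainder on new food.
7. Next day, sample all three groups, accepting pricked animals only when the wound bears a dark, melanized clot.

**Question 3. What should the instructor check beforehand?**

Because the case for oil rests on experience without measured rates, she should rehearse, tallying protrusions after the ice and live larvae the next morning. Frequent protrusions call for checking oil coverage first and needle depth second.

She must also pilot the dose, since the working OD600 of 10 applies to Enterococcus faecalis. To confirm infection, she should measure bacterial 16S rRNA against a host reference transcript, using uninfected larvae to show the background from gut flora.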